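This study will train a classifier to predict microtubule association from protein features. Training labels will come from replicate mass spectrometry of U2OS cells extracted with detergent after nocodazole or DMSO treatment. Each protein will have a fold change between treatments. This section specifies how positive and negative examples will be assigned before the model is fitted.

The natural first choice is to label depleted proteins positive and everything else negative. That would teach the model that dynein, dynactin, BICD2 and LIS1 are negatives, because nocodazole enriches them in U2OS residues while depleting tubulin. Their enrichment probably reflects nuclear envelope recruitment, but the rules below do not depend on that explanation.

1. Samples will represent equal cell equivalents, checked against histones. Dynein will not be used for normalisation or as a positive control.
2. A batch will pass only if tubulin and EML4 or MAP4 decline relative to DMSO.
3. Proteins will be ranked by depletion, with enriched proteins and unchanged suspected binders retained for review.
4. Candidates will be imaged under both treatments, with and without extraction, to identify the structures retaining them.
5. Proteins that decline with tubulin and localise to microtubules, as TRIM3 and LGALSL do, will be labelled positive. Enrichment alone will determine neither label.

The dynein group will be barred from the negative set. Any other enriched protein or suspected binder will be withheld from training until it has been imaged.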